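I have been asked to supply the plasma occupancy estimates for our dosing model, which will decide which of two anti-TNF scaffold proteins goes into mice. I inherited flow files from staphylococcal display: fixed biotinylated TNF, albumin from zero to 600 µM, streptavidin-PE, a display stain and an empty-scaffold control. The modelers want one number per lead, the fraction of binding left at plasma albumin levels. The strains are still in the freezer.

My first instinct is to divide the signal at 600 µM by the signal at zero. But concentrated albumin can itself raise a target binder's signal in this assay. That quotient could hide competition and make the dosing model too optimistic. The empty scaffold cannot warn me, since the increase only appears on cells that bind target. What these files lack is an independent TNF binder, so I need a new run.

1. I will choose an unrelated TNF binder with no albumin affinity, preferably on another scaffold and at similar target occupancy. I will add a second if available, and verify that the display tag does not bind albumin.

2. I will run leads, references, empty scaffold and an irrelevant binder at 0, 10, 100, 300, 450 and 600 µM albumin, holding TNF constant. The references go in at every point.

3. I will read the controls first. Brightening negatives suggest nonspecific staining. Flat negatives with leads and references rising together indicate an assay effect.

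4. I will compute S = (PE − background)/display, then R = S(with albumin)/S(without), then Q = R(lead)/R(reference). Q near one means the lead tolerates albumin as well as the reference.

5. If Q declines, I will compare it with mutually exclusive binding, where occupancy = T/[T + Kt(1 + A/Ka)], scaled to its value at A = 0. T and A are free TNF and albumin, and Kt and Ka are their dissociation constants. Seeing no albumin binding at a few micromolar would not rule this out.

6. I will hand over Q as a provisional retained fraction at the tested TNF concentration. It is unvalidated and assumes equal proportional enhancement, so I will report any disagreement between references. The rise itself rests on sparse evidence and may differ for TNF.

No increase goes into the model as tighter affinity without kinetics or TNF titrations with separately fitted plateaus.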